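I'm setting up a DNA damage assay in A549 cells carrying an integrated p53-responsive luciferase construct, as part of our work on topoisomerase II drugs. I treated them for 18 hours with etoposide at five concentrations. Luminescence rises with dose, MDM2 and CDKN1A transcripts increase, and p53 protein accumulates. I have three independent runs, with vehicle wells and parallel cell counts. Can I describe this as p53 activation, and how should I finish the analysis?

The usual approach is to confirm a reporter with endogenous targets, and its weakness is that both can rise without p53 when a compound destabilizes nucleosomes. That happens with some intercalators. Had you used doxorubicin, you would need matched p53-deficient cells and a control that damages only DNA before assigning the response to p53.

Your drug is etoposide, however. It produces breaks by trapping topoisomerase II and leaves nucleosomes intact, which is why it serves as the p53-dependent control in such comparisons. The ordinary reading is appropriate, and you can finish with the data you have.

1. Subtract the luminescence of cell-free wells, then divide by cell number. Etoposide arrests growth, so raw signal can understate the response per cell.

2. At each concentration, calculate fold induction as treated divided by vehicle, and the absolute increase as treated minus vehicle. Use the vehicle wells from the same run.

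3. Plot the three runs as your replicates, showing their spread. Mark any concentration that caused substantial cell loss.

4. Normalize MDM2 and CDKN1A to reference transcripts that stay steady with treatment, and express them relative to vehicle.

5. Show the p53 blot with its loading control beside those plots. State that etoposide activated p53, giving the concentrations and the 18-hour exposure.

You do not need to build a knockout line or fractionate chromatin for this conclusion. Revisit that decision if your project moves on to intercalating drugs. Evidence for their p53-independent effect is limited and varies among laboratories, so check it then by treating wild-type and knockout cells side by side, with your present etoposide conditions as the reference.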